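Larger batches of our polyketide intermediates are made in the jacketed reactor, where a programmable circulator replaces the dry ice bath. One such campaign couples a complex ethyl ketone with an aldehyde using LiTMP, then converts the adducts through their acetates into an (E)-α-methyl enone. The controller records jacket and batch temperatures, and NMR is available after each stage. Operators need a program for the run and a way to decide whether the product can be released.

The setting that matters most is the highest temperature the enolate reaches. Above −30 °C, the final enone can be about one-quarter Z, although the alkene forms two reactions later. Do not rely on recooling or DBU to correct this.

1. Review the protecting groups. Prefer silyl ethers, because remote acetates or carbonates on the ketone can cause degradation, and a homoallylic benzoate from an enal can eliminate to a triene.
2. Cool the ketone in THF, about 0.05 M, to −78 °C. Add 2 equivalents of LiTMP dropwise and stir for 30 minutes. Control from the batch probe, because the contents can run warmer than the jacket.
3. Ramp to −50 °C without overshooting and hold for 20 minutes. This normally allows full aldol conversion while preserving excellent E selectivity.
4. Return to −78 °C, dose 1.5 equivalents of aldehyde and stir for 2 hours. Quench with aqueous bicarbonate and chromatograph. Pool the adducts, since diastereomers formed this way can travel together.
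5. Make the leaving group with 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
6. Eliminate with 35 equivalents of DBU in THF overnight at room temperature. Quench with pH 7 buffer, save a crude sample and purify. Expect roughly 60–65% overall.
7. Integrate the crude β-vinyl signals, because purification can change the ratio. E normally lies downfield, near δ 6.6 for enones or δ 7.0 for dienones. Confirm it by an NOE between the α-methyl and γ-protons.
8. Read the temperature log before release. If the enolate passed −30 °C, arrange an isomer separation or a colder repeat.

The mechanism is unproven and the temperature boundary is poorly mapped. Before committing a new substrate to the reactor, compare enolization temperatures in small runs taken through elimination.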